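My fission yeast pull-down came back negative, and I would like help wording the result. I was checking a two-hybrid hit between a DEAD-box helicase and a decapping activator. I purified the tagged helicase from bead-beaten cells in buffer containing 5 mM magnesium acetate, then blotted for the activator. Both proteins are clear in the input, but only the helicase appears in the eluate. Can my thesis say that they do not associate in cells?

That conclusion could mistake release during purification for absence of binding. Repeat with wild-type helicase, swapping magnesium for 1 mM EDTA throughout and supplying no ATP, which may halt turnover before the activator leaves. Also try magnesium plus ATP or AMP-PNP, as partners can either require nucleotide or be ejected by it. EDTA is unproven for most helicases, so compare activator per recovered bait with your original buffer and an untagged strain. Don't count on a motif II E→Q allele to settle this, because such mutants can retain RNA while losing protein partners.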